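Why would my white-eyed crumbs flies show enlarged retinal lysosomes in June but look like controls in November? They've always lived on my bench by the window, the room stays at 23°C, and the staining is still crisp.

My best bet is daylight. Lysosome enlargement in crumbs mutants depends on light, and a window bench gets much longer, brighter days in June. Even without screening pigment, your November flies may simply get too little light for rhodopsin turnover to strain the degradative pathway.

To test it, split newly eclosed mutants and white-eyed controls between foil-wrapped vials, your bench and a white LED box. For a mild allele, start with 2,100 to 2,500 lux at the vials for 12 hours a day, with fully dark nights. Check the temperature inside a vial, then stain about eight flies per group together after five to ten days, dissecting about six hours after lights-on. Include phalloidin to catch degeneration, since stronger alleles may need dimmer or shorter exposure. If enlargement returns in the illuminated mutants, you have your answer and should use the box from now on.

If it's weak, check Arl8 in the controls, which should form rows near the rhabdomere bases. No rows and few clusters suggest too little light. Avoid constant light, which makes controls form clusters too and can hide the difference.

Should light make no difference, check whether the stock has been contaminated or picked up modifiers, by confirming the allele and comparing with a backup copy. Summer sun could also have warmed the vials well above room temperature, which a group kept at 28°C would test.

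Before setting up, compare the absolute lysosome sizes from both months. Smaller November mutants fit the light explanation, whereas larger November controls would point towards the control stock or the food.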